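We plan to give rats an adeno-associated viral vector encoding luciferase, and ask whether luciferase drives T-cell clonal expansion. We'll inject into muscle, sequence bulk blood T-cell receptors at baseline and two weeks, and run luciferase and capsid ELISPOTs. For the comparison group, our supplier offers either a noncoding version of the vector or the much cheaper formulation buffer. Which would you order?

Consider how much each option takes away. Buffer removes the whole load of foreign material along with the feature you care about, so a reaction to any such load would look specific. Yeast with disturbed lipid synthesis illustrate this: they gather α-synuclein into spots, but do the same to a harmless fluorescent protein once it is anchored to membranes.

Your load is capsid plus manufacturing residues. Against buffer, any clones they expand would make luciferase seem more immunogenic than it is. I can only suspect this in your system. However, limited mouse evidence shows that empty lentiviral vector can match a vaccine's roughly tenfold diversity drop, probably through such responses, even when ELISPOT detects little besides the encoded antigen.

Order the noncoding vector, matched for production, and use the same dose, route and schedule. Sequence both groups at both times, equalise depth, and count only the additional log fall in diversity towards luciferase. Also compare V/J usage and the fraction occupied by clones above 1%, which may be more revealing.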